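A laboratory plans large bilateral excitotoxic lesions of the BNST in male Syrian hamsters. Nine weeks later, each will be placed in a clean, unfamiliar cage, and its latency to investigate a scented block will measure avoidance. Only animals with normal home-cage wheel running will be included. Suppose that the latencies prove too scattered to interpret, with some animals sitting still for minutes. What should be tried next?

Motor impairment is the obvious concern, but normal wheel running makes a general inability to move unlikely.

More significant is the combination of a long-standing lesion in inhibitory tissue with a measure that any pause will lengthen. Where inhibition is lost, the cells that it restrained may fire in intermittent seizures. An animal can then seem healthy for most of the day and be incapacitated for the few minutes that count.

The BNST is mostly GABAergic, so even a nonselective lesion removes inhibition from its targets, including the posterior basolateral amygdala. Seizures in some hamsters could produce both scatter and exaggerated avoidance. Adding animals would only estimate that misleading average more precisely.

In male mice, chronic removal of these neurons can lead to epilepsy within one to two months. Disinhibition is the probable cause, and a change of cage appears to be a trigger. Whether hamsters share the risk must be tested. First review the videos blind, including transfers, for facial movements, head nodding, forelimb clonus, rearing with clonus and falling. Because video misses subtle events, next record it with synchronized EEG in lesioned and sham animals, through several home-cage days, the transfer and the test. A generalized seizure should appear as high-amplitude discharges followed by flattening. Compare latencies with and without affected trials, and until then describe any delay as a lesion effect that may involve seizures.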